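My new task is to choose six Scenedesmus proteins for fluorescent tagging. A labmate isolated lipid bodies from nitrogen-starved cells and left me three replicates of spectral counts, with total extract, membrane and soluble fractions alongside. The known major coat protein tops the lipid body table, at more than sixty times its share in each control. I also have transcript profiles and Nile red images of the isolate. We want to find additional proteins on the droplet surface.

The key step here is to filter on enrichment over the controls, using the known coat protein as my reference. I would distrust that step in a crude isolate where the coat protein was abundant but held about the same share of every fraction. Debris in the float and shed coat in the controls might flatten ratios that way. I would then let abundance qualify candidates by itself, without basing a cutoff on the marker or rejecting the isolate. But my marker stands more than sixtyfold above every control. These fractions clearly separate droplet protein from the rest, so I can use the ordinary analysis.

First, I will look through the Nile red images for intact droplets. Then I will retain identifications supported by at least two peptides and present in all three lipid body replicates.

Next, I will divide each count by protein length, scale those values to sum to one within each sample, and average across replicates. Dividing the lipid body value by each control value gives three ratios. Where a control has no counts, I will flag the absence, remembering that it means little for a protein seen in only a few spectra.

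I will start by requiring tenfold enrichment over each control in which the protein appears. That sits comfortably below the marker and leaves room for residents that also spend time elsewhere in the cell. It is a working threshold that I can revise.

After removing obvious contaminants, I will choose six strongly enriched proteins, favoring those with substantial, consistent counts. A starvation response will not rescue a weak identification, and a candidate need not have a predicted membrane anchor.

Finally, I will image each fusion with a neutral lipid stain, since enrichment shows only that a protein purifies with droplets. If we use a foreign host, I will treat failures cautiously because binding partners may be missing.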